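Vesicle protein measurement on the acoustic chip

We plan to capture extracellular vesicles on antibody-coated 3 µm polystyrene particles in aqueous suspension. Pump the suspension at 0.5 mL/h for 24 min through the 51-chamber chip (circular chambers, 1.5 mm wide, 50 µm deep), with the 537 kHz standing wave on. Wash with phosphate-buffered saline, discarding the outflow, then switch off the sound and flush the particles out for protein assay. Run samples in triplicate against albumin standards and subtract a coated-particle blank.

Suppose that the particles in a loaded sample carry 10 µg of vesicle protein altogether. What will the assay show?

Your protein reaches the assay only if the particles stay trapped throughout loading and washing. Acoustic force scales with particle volume and frequency, whereas drag scales with radius, so 3 µm particles at 537 kHz are difficult to hold. For a typical energy density of 10 to 100 J/m³, I estimate that sound moves them at roughly 6 to 60 µm/s.

Your flow gives about 1,900 µm/s across the middle of a single chamber, or 36 µm/s if shared equally among all 51, and is faster near the openings. Even the favourable arrangement is marginal. Acoustic streaming also competes with trapping at this size. Clustering may retain some particles, but the 200 µL load replaces the chip's roughly 4.5 µL volume over forty times, and washing removes more. The blank corrects for antibody protein, not lost particles, and unequal recovery would distort that subtraction too.

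Expect well under 10 µg, possibly close to the blank, with most of the protein leaving on particles in the outflow. The exact recovery needs measuring, so collect the loading and wash outflows and count particles in them and in the eluate. Use larger particles, around 10 µm, with slower flow, or recover these by centrifugation, then lyse the vesicles before assaying.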